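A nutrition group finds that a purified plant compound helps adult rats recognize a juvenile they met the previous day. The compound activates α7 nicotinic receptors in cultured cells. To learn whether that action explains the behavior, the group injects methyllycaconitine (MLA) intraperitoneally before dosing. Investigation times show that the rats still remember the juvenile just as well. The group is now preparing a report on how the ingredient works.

**Question 1. Can the report rule out brain α7 receptors?**

No, because nobody has shown that they were blocked. Little circulating MLA enters the brain, and in mice even 10 mg/kg may occupy under a fifth of the receptors. A competitor occupying fraction f raises the agonist requirement by 1/(1 − f), so such coverage demands only about 20% more agonist. Some agonists aid memory while occupying a small minority of receptors, and their benefit could easily survive. The report should call the result inconclusive.

**Question 2. What experiment would give an interpretable answer?**

The decisive change is to select the blocker by its measured occupancy in brain. The silent agonist NS-6740, which desensitizes α7, is a good candidate because 10 mg/kg subcutaneously can nearly saturate mouse receptors.

First, verify in cells that it inhibits the plant compound's α7 currents, and examine shared targets, including 5-HT3A.

Next, treat about four separate rats per dose, alongside vehicle controls, using the behavioral route and interval. Expose forebrain homogenate to 0.5–1 nM tritiated A-585539 at 4°C for five minutes, filter, and subtract nonspecific binding defined with excess MLA. Percent occupancy equals 100 × (1 − treated specific binding/vehicle specific binding). It should hold steady across incubation times, since dissociation makes it read low.

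Finally, give a nearly saturating dose shortly before a low, consistently active dose of the plant compound. The blocker must also stop a known α7 agonist on that schedule, without itself altering recognition or social exploration.

**Question 3. How far can the outcome be trusted?**

With those controls, a lost benefit implicates α7, and a retained one counts against it. NS-6740 may spare signaling that needs no channel opening, so knockouts offer independent evidence. The MLA occupancy data are sparse and laboratories disagree, with some obtaining clear, informative blockade. The group should therefore measure both blockers in its own rats.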